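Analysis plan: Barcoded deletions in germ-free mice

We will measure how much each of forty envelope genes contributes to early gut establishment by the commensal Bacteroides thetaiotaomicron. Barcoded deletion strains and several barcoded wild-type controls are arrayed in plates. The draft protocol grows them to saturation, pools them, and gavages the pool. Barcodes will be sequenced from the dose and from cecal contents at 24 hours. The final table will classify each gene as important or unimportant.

A table built from the saturated pool alone could list important genes as unimportant. Mutants that are malformed during growth can recover their shape at saturation and may pass the harshest gut conditions before dividing. Deeper sequencing cannot reveal a loss that never occurred.

We will therefore dose two pools, one stationary and one exponential, with equal viable totals and identical handling. Harvests will follow each strain's growth curve, and strains will be imaged just before pooling. Because misshapen cells can carry different amounts of DNA per viable cell, we will check read proportions against plate counts of the individual cultures.

For each mutant and mouse, CI = (mutant/control recovered) / (mutant/control in that mouse's pool). The primary comparison is log(CI) between pools, reported as a ratio of geometric means. Broth passage of both pools will identify general growth costs.

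A gene will be classed as contributing little at 24 hours only if both indices are near one. Evidence for masking is too limited to predict which genes, if any, will differ.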